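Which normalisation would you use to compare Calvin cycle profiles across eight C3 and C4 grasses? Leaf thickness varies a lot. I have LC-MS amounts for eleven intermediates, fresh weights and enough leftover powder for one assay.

I'd express each intermediate as a fraction of the total carbon in the measured Calvin cycle pools. Multiply each amount by its carbon number and divide by the sum, which cancels leaf thickness and water content.

- Repeat the calculation without 3PGA and triose phosphates, because their large shuttle pools in C4 leaves depress every other share.
- Check that your conclusions hold without SBP. In maize, and possibly other grasses, much of its signal comes from outside the cycle, which normalisation can't fix.
- Use centred log ratios for PCA, since the fractions are interdependent.
- Spend the powder on chlorophyll, using about 20 mg in 80% acetone, to compare absolute pool sizes. Total protein is better if your question concerns nitrogen investment, although C4 leaves usually contain less.

Report amounts per fresh weight alongside these. Differences that survive all three normalisations are the ones to trust most.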